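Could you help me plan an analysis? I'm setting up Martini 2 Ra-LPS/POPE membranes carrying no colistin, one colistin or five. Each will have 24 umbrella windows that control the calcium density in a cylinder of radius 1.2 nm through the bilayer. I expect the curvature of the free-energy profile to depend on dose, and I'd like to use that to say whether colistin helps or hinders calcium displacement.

Each profile is stitched together from windows that restrain a calcium count and leave everything else to respond. In your model, the response to depletion is that ions, core sugars and water freeze. Colistin moves the onset toward higher calcium densities, so even well-converged curves can set a frozen patch against a mobile one.

Expect about twice the stiffness with peptide, and more at five than at one. Freezing is the likely cause. The atomistic counterpart stays mobile and softens slightly with one colistin, although resolution and parameters could each contribute to that contrast.

Add an unbiased run without peptide as your reference. For all 72 windows, plot the mean lipid A phosphate RMSF, √⟨|x − ⟨x⟩|²⟩, against the density ξ. Wherever it is low, and wherever you fit, average the headgroup water density over the last microsecond and look for sharp spots.

Mark any comparison that includes frozen windows as confounded. Try refitting F = k(ξ − ξ₀)² + c where all three systems remain mobile, though there may be no such range. Leave "helps or hinders" out of your draft until another force field confirms the direction.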